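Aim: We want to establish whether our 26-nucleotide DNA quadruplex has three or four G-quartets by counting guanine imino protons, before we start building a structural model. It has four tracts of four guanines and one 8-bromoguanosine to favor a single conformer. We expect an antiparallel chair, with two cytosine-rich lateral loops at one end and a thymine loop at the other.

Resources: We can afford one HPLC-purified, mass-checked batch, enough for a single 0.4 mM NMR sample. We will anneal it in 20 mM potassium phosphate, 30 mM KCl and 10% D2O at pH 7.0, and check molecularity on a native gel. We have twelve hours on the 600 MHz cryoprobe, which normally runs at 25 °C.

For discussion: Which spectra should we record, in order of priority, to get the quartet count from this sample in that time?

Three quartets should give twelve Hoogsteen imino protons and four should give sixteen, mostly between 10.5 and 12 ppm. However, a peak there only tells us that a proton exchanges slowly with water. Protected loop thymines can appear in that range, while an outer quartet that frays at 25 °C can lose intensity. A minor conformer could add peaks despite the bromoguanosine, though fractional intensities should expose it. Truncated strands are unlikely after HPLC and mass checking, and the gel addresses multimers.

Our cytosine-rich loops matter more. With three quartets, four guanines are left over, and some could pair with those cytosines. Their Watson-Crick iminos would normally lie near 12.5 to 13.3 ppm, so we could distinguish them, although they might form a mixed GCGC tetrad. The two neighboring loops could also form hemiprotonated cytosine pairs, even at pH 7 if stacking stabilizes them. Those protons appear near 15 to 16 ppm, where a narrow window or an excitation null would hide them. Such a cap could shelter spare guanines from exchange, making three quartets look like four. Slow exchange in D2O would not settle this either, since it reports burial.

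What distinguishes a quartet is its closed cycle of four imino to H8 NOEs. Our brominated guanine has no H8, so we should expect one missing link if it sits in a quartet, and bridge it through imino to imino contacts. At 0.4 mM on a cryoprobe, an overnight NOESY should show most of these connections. That assumes every quartet is visible at pH 7, so what would a cytosine cap do if it were only partly protonated? The guanines beneath it would alternate between two environments, and on the microsecond to millisecond timescale their iminos could broaden beyond detection. We would then trace three cycles in a fold with four. A colder sample might still be in that exchange regime, but acid should settle the cap in its protonated state.

I would start with a titration of the already folded sample, without reannealing, recording 1D spectra at 25 °C near pH 7.0, 6.4, 5.8, 5.0 and 4.5. Resolved aromatic peaks should keep their pattern and proportions throughout, because a new set would suggest refolding. Since iminos can overlap, we should count by area. A rise from twelve protons to sixteen within the same fold would point to a hidden quartet. After those three or four hours, the NOESY gets the rest of the session at the pH with the fullest intensity, to test whether any recovered signals form a quartet.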